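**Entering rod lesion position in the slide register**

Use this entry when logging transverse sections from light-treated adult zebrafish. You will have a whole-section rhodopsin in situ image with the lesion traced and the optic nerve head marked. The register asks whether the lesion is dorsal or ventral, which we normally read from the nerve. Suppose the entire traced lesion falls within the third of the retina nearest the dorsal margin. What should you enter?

1. **Look at where the lesion's ventral border falls.** Here it is within the dorsal third, so the whole lesion is dorsal to both the nerve and the midpoint of the retinal arc. This settles the direction, because only tissue between those two points changes sides when the divider changes.

2. **Distinguish this from a central band.** The nerve lies in the ventral half. In pigmented adults three days after half an hour of intense, diffuse, UV-containing light, counts beside it show only dorsal rod loss, while the lesion is mostly ventral from the midpoint. The likely cause is that the band lies largely between the landmarks. For such a band, halves are compared by tracing the full arc, bisecting its length and expressing each side's lesion extent as a percentage of the half arc. Your lesion has nothing in that intervening stretch, so recalculating cannot alter its label.

3. **Use the existing outline and note its threshold.** Rod loss is partial and graded, so borders depend on a fixed rule, such as rhodopsin signal reduced by at least 50%. Recording the rule lets the next reader understand what was traced.

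4. **Read the direction from the nerve as usual.** It is easy to identify, and on this section it gives the same answer as the midpoint. Name it as the landmark so that the record can be matched with earlier entries.

5. **Attach the label to rods.** Photoreceptor subtypes have different damage patterns, so any cone lesion gets its own outline and its own line in the register.

6. **Complete the record.** Save the traced image, which shows the basis for the call, enter "rod lesion dorsal, read from the optic nerve head," and move on to the next slide.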